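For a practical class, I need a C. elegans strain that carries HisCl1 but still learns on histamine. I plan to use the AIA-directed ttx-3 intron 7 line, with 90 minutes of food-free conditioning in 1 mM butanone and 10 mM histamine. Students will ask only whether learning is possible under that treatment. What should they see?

Switching off one component while watching overall performance can hide its contribution, because something else may take the load. Gently opened, non-replicating HIV particles similarly make DNA without their usual stabiliser, possibly supported by leftover membrane. In your worms, other neurons probably cover for AIA, so judging its role would require a broader line and knockdown of HisCl1 in AIA.

Your students, though, are asking only whether treated worms can learn. Learning answers that question whichever neurons accomplish it. Use the line as planned, wash three times, and assay on histamine-free plates. Expect conditioned worms to lose their attraction to butanone, much as they do without histamine.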